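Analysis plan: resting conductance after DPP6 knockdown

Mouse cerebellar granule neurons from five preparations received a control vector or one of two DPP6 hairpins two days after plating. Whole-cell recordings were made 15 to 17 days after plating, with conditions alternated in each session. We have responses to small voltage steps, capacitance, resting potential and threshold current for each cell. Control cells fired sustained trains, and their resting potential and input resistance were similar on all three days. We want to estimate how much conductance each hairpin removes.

We will compare each hairpin directly with the control cells recorded alongside it.

That comparison can understate the effect when granule neurons are recorded at 8–10 days in vitro. They are then still changing electrically, and same-day controls cannot recover a difference that has yet to develop. Our recordings fall within the mature window of days 14–18, and the controls show repetitive firing and steady resting properties. The usual analysis therefore applies, and no later recordings are needed.

For each cell, we will calculate G = ΔI/ΔV from the steps near rest. We will average cells by condition within each preparation, subtract each hairpin mean from its control mean, and report the average difference with a confidence interval across preparations. The three recording days will be pooled.

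Capacitance will be compared to check for a change in cell size. Resting potential and threshold current will be secondary outcomes, with effective knockdown expected to depolarise cells and lower threshold current. If both hairpins leave similarly low conductance, we will report a tie, since both may have reached a floor.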